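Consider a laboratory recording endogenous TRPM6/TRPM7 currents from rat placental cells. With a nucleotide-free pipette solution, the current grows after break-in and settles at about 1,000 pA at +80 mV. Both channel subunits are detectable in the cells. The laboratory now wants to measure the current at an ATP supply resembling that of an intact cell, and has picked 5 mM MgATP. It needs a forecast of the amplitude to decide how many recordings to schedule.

The forecast follows from what happens after break-in. The pipette solution gradually replaces the small solutes of the cytosol, so the plateau reflects the inhibitors in the pipette. Free Mg2+ is one, with an IC50 of about 0.6–0.7 mM regardless of TRPM6. MgATP is another. Holding free Mg2+ fixed isolates the effect of MgATP without removing it.

Let I0 be the nucleotide-free plateau and f the fraction remaining at MgATP concentration c. Describe the ratio of lost to remaining current with an empirical Hill relation:

(1 − f)/f = (c/IC50)^h.

This assumes complete block at saturation. Solving for f and multiplying by I0 gives:

I = I0 / (1 + (c/IC50)^h).

The choice of IC50 matters most. Forecasting an unchanged 1,000 pA amounts to making it infinite, as the insensitivity reported for overexpressed heteromers would suggest. Yet in mouse trophoblast stem cells it is about 3.2 mM with native TRPM6 and 1.5 mM without. A mixture of homomers and heteromers might explain this limited protection, but the cause is unresolved.

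Taking h = 1.8, the term (5/3.2)^1.8 is about 2.2. The forecast is therefore about 300 pA, less than a third of the starting value. With little TRPM6, it approaches 100 pA. At 2 mM, the low end of the cytosolic range, the wild-type curve gives about 700 pA.

To apply the result, first choose between the smaller current at 5 mM and the larger one at 2 mM. Because mouse parameters are only starting estimates for rat cells, next interleave that solution with nucleotide-free controls at matched free Mg2+. Measure at +80 mV after full development, around 400 seconds, and verify outward rectification and suppression by high internal Mg2+. If the ratio differs from f, titrate MgATP and refit both parameters. Finally, schedule recordings from the amplitude and variance in the final solution, since leak and noise do not shrink along with the current.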